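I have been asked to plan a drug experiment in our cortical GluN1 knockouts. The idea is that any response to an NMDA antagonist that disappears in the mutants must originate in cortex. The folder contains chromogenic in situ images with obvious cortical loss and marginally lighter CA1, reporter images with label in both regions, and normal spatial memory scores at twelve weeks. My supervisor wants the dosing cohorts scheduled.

The inference works only if the drug still has its usual targets outside neocortex, and Cre has been active in CA1. I could be missing loss in half those neurons. Chromogenic signal is nonlinear, expressing cells probably mask their neighbors, and the remaining cells may support spatial memory. Counting reporter cells could overstate the loss, because labeling takes one recombination and a knockout takes two. I need to score currents cell by cell before scheduling anything.

I will use the reporter to choose subfields and layers, keeping superficial and deep cortex separate, and take slices from several twelve-week-old mutants and floxed controls.

I will hold each neuron near −77 mV in magnesium-free solution containing 15 µM glycine and GABA receptor blockers, collect spontaneous excitatory events, and add 20 µM NBQX. If slow events remain and then vanish in 50 µM D-AP5, the cell is positive. If it had only fast events and NBQX removes them, it is negative.

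Essentially every control cell must be positive, and every negative cell must have had clear baseline events. The twenty largest events over two minutes should also rise and decay faster in negative cells.

For each region I will report negatives over cells tested, the number of mice, and an exact binomial interval, allowing for clustering within mice. A 95% margin d takes about 3.84p(1−p)/d² independent cells, so an expected fraction p of 0.5 and a margin of 0.15 call for 43. Averaging currents would leave me unable to distinguish mosaic loss from uniform weakening.

The evidence for hidden loss as large as half is thin, and only our own recordings can give the fraction in this line. If many CA1 cells lack synaptic NMDA currents, a missing drug response cannot be assigned to cortex alone. Meanwhile, my plan will say that substantial mosaic hippocampal deletion is possible and untested, and list preserved task performance separately.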